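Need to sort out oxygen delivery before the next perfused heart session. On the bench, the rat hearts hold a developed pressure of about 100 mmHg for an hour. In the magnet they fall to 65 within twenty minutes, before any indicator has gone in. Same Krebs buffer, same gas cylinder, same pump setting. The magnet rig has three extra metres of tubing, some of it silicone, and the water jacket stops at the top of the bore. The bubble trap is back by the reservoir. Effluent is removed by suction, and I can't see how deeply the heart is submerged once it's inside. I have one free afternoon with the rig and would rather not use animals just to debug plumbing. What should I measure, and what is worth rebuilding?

My best bet is oxygen loss through the silicone, which is very gas permeable, followed by cooling in the unjacketed section. Bubbles forming beyond the trap come next, then altered flow or submersion. You can test all of these without a heart.

Run gassed buffer at your usual flow for twenty minutes, then measure oxygen, temperature, pH and timed flow at the cannula on both rigs. With 95% oxygen, aim for a pO2 above about 550 mmHg, 37 °C and pH 7.4. Use a flow-through electrode or a bubble-free glass syringe read immediately. Falling oxygen and rising pH between reservoir and cannula point to the tubing, since carbon dioxide escapes too. Measure temperature in the bore with a nonmagnetic sensor and the usual probe air running.

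I'd replace the silicone regardless, using PEEK or thick-walled, low-permeability tubing and only a short flexible piece at the pump. Carry the water jacket down to the cannula, and add a small bubble trap just above the heart, because rewarming buffer releases gas. Gassing at 37 °C helps for the same reason. If oxygen stays low, run the line inside a sleeve flushed with your gas mixture, or fit a nonmagnetic membrane oxygenator close to the heart.

Outside the magnet, run the chamber with a dummy heart and watch the level. Fix the suction tip at the height that reproduces your bench immersion, with suction comfortably exceeding inflow. Add a restriction giving about 80 mmHg and recheck flow, since the same pump setting may deliver less. Flush the balloon line too, and tap test it, as air or long compliant tubing damps developed pressure, though that usually reads low from the start.

At the next real session, run the heart on the magnet rig outside the bore for twenty minutes first. A decline only after insertion points to temperature or drainage, while rising perfusion pressure at constant flow suggests emboli.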